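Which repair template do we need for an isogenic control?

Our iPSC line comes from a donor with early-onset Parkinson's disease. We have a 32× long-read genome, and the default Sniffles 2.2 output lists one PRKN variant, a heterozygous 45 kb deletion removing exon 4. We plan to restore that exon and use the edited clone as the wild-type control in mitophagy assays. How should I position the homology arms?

Best answer: Hold off on ordering, because the design depends on a genotype that is still undetermined. If the other allele is also damaged, your repaired clone will not be wild type.

That call does not clear the second allele. For deletions over 50 kb, Sniffles rejects centre-to-flank depth ratios above roughly 0.66, uncomfortably near the 0.5 expected for one lost copy.

1. Graph binned coverage across PRKN plus a few megabases on both sides. Relative to the diploid baseline, 0.5 suggests deletion, 1.5 duplication and 2 triplication.
2. Call again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This can rescue a missing deletion, but the false-positive rate is unknown, so verify additions against coverage and junction reads.
3. Assess gains by coverage or optical mapping, since neither tuning nor realignment reliably recovers them. Reject calls whose ends miss the coverage steps.
4. Check small variants, and phase any two hits by reads or optical mapping. MLPA cannot phase them.

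Once both alleles are resolved, place your arms using breakpoints from sequencing, as optical positions can be kilobases off.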